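When does a total deserve its name? Ecologists sum the DNA reads of plant-attacking soil fungi to gauge disease pressure on potted grass. Yet a treatment difference can come mostly from one fungus, which probably lives on moss in the pots.

Yeast biologists sum the staining of RPA, a protein that coats single-stranded DNA, to gauge how far broken DNA ends are trimmed. But RPA also forms unexplained clumps, even where trimming is impossible. Both totals admit more than their names imply, and so can exaggerate the thing sought.

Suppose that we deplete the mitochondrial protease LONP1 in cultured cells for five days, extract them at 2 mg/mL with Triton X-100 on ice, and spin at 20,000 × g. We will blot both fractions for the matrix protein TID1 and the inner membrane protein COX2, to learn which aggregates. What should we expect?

The pellet band is another total, and its name is "aggregate". Easily dispersed protein enters it just as the stray fungus and the clumps enter theirs. Expect both proteins to shift into the pellet, inviting the conclusion that both aggregate alike.

Which band misleads is a fact about these cells: sonication largely releases COX2, but leaves TID1 insoluble. The released COX2 probably comes from loose aggregates or incompletely extracted membranes.

Reads and images can be sorted afterwards, but a band cannot, so divide each lysate before the spin. Sonicate half in its detergent, starting with eight 5-second pulses on ice, and centrifuge both alike. Compare pellet/(pellet + supernatant), checking that SOD2 and VDAC are extracted. Where COX2 leaves the pellet and TID1 stays, describe that COX2 as detergent-insoluble but sonication-sensitive.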